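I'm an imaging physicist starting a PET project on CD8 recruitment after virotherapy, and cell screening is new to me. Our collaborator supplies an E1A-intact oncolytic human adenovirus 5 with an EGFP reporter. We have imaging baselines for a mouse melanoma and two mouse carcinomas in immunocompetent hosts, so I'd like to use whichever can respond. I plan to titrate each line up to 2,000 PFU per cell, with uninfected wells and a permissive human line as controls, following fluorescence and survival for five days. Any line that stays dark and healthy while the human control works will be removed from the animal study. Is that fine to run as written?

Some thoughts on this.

Let me start with what a dark, healthy well would mean. Some mouse tumor lines have little of the receptor that adenovirus 5 uses, but 2,000 PFU per cell usually forces some entry, so underdosing seems a small risk. Your human control covers a dead stock, and five days is ample for a reporter to appear.

The species difference is harder to dismiss. Mouse cells often admit human adenovirus and express its early genes while making little late protein and few progeny, so they can be infected and survive. Whether they glow then depends on how EGFP is driven, which you haven't specified. An independent constitutive promoter should reveal them, whereas a reporter tied to late transcription could stay dark. The human line would glow either way.

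Would such a line be useless to you? Your endpoint is CD8 recruitment, which doesn't require tumor cells to complete the viral cycle. Early proteins supply T cell antigens, and incoming capsids and DNA stimulate macrophages and dendritic cells that your plates lack. Even a poorly infected tumor could therefore recruit T cells after injection. Confirming the promoter would help explain a negative well, but it wouldn't make that well predict the PET signal.

I would run the titration but drop the automatic exclusion. I'm fairly confident that it could discard a usable model, though I can't predict which. Before removing a dark line, give a few tumor-bearing mice virus or vehicle and compare tumor CD8 counts at your intended imaging time. Let that pilot decide whether the line stays.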